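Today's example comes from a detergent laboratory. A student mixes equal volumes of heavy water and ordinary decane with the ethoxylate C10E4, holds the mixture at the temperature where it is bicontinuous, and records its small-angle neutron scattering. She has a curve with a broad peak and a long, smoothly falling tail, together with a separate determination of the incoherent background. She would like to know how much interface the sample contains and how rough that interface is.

Begin by confirming that the tail levels off when you plot it properly. Subtract the measured background, fit I = Kq⁻⁴exp(−q²t²), and draw q⁴exp(q²t²)I against q. You want a plateau beyond the peak.

When would we distrust this fit? We would worry with bulky hydrogenous sugar headgroups, which probably add a scattering layer between oil and heavy water. The extra signal pushes the roughness t down and the area up. But look at her surfactant. It is an ethoxylate, there is no sugar in the sample, and one blurred step is a suitable description.

So, with a clean plateau, she carries on with ordinary Porod analysis. She integrates the invariant, Q = ∫q²I dq, and calculates the area per volume as S/V = πφ(1−φ)K/Q. Her oil fraction φ is one half, which makes this πK/(4Q). She can expect t to be around 4–5 Å. She then reports the area and roughness with their usual uncertainties, and she has no reason to withhold either or to order extra contrasts.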